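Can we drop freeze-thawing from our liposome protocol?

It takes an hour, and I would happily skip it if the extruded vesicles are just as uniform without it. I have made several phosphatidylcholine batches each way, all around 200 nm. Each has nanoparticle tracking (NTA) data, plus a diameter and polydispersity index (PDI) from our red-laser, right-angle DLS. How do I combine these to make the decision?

For extruded vesicles measured this way, the relative variance of the number-weighted NTA distribution usually lies within about 0.05 of PDI, even though the weightings differ. Base your decision on those two numbers.

Avoid converting NTA to thin-shell intensity weights. At your sizes, that probably suppresses the very tails you need to see. Expect a converted variance roughly 40% under PDI, which could persuade you that a poor protocol is good enough.

For each batch, run an iterative maximum-likelihood fit to the tracks. Start flat and stop when chi-squared between the measured and predicted mean squared displacement histograms moves by less than 1%. Divide the bin counts by their total to get pᵢ, then use the bin diameters to find m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m².

Tabulate m beside the DLS diameter and RV beside PDI. Decide how much broadening you can tolerate, and drop freeze-thawing only if both width measures stay within that margin, allowing for batch scatter. Evidence for their agreement is limited, so confirm it in your own table.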